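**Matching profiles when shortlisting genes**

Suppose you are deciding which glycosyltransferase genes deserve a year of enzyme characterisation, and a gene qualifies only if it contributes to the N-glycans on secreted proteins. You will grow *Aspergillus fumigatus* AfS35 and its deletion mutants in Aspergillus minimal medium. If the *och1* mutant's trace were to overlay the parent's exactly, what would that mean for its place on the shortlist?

Striking *och1* off would discard a gene that meets your criterion. In Sabouraud broth, AfS35 secretes proteins with extra N-glycans that require Och1. In minimal medium even the parent lacks them, probably because the gene is expressed less, so the traces match.

**What to do:** Repeat the comparison in Sabouraud and minimal medium together, for three days at 37 °C. Include uninoculated broth and the mutant complemented from the strong constitutive *gpdA* promoter. Release glycans from the same quantity of secreted protein for every culture. A peak counts if it occurs in the parent, is missing from mutant and broth, and reappears with complementation.

**How to read it:** A difference confined to Sabouraud means that minimal medium concealed the defect. A match in both media is inconclusive, so examine the *gpdA* strain. Extra peaks there show activity under strong expression without establishing it at native levels. If it has none, a role is still possible, and other media are the first thing to try.

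Keep *och1* on the shortlist and run the two-medium comparison.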